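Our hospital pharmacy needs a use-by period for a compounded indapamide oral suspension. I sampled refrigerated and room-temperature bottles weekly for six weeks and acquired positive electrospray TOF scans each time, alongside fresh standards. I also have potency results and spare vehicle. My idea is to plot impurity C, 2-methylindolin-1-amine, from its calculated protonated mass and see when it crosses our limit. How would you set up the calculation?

Settle which signal you are plotting before fitting anything. Impurity C is readily dehydrogenated, so its protonated ion at m/z 149.1073 may be faint while most of the response sits at 147.0917. A flat line at the higher mass could earn the suspension too long a life.

First, reprocess every week with a ±0.003 Da window on each mass, leading with 147.0917. Experience behind that choice is slight, so spike fresh standard into vehicle, scan at low collision energy and see which ion reliably stands further above the noise. Early samples need not show both.

Second, count only the peak eluting with the standard. Stored bottles may contain 2-methylindol-1-amine, whose protonated ion is indistinguishable by mass from your main signal. Ideally, confirm its retention time too.

Third, make sure that response and ion ratio stay consistent with concentration, vehicle and injection order.

Fourth, if potency falls without the amine rising, check 145.0760 for further oxidation and run negative mode for the partner acid at 233.9633. Hydrolysis may still be occurring.

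Finally, fit concentration against time at each temperature. The chemical shelf life ends when the one-sided 95% confidence bound first reaches either your impurity limit or your potency limit.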